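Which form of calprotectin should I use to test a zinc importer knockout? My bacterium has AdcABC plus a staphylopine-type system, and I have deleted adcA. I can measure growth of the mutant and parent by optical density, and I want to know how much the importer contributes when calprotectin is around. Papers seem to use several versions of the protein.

Most people reach for the zinc-only variant, expecting a tidier version of the same stress. However, it frees manganese and iron, which probably hamper your metallophore's zinc delivery. The knockout can then look impaired even if it copes perfectly well with normal calprotectin.

Use wild-type protein across several doses in one fixed medium. Divide each strain's blanked OD by its no-protein value to get R, and report 1 − R(knockout)/R(parent). Treat any variant as a distinct metal environment. The effect hasn't been tested widely, so only a side-by-side run will show its size in your organism.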